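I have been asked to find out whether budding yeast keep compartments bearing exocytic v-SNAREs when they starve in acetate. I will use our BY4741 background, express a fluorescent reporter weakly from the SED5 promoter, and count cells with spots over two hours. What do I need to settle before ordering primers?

My main decision is which protein to tag. I would normally reach for Snc1, but at this expression level GFP-Snc1 quickly goes diffuse in almost all acetate-starved cells. I would count next to nothing and wrongly report that the compartments had disappeared. Matched GFP-Snc2 remains bright on a few enlarged puncta, although the reason for the difference is unknown. My result will then describe Snc2 only, and I can identify the puncta by overlap with the trans-Golgi marker Drs2-3xmCherry. I will order primers to put one GFP on the N-terminus of Snc2 at its own locus.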